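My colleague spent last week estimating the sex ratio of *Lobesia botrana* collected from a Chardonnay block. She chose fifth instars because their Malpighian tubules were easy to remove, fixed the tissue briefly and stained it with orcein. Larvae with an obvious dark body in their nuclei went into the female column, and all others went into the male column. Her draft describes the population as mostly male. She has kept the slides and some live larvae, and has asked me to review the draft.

The slides cannot yet support a male excess. In females of this moth, the W chromosome body is distinct at the third instar, tiny or absent in large fifth-instar nuclei, and fragmented in adults. Her male column may therefore include females whose slides were perfectly prepared.

The main repair is to sex the remaining larvae by testes or ovaries, or rear them and sex the pupae. For future staining, she should collect around the third instar and include independently sexed controls of that age.

She should also reread many nuclei on each existing slide, accept even a small consistent body as female, and rename the negatives undetermined. With F females and U undetermined among N larvae, she can report a female fraction between F/N and (F+U)/N. If no negative is resolved, the upper limit is 1, so the slides give only a minimum. Dropping the negatives would remove all the males.

How often late females are missed is unknown. She could measure it by blindly scoring fifth instars with confirmed ovaries, but should not borrow a correction factor.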